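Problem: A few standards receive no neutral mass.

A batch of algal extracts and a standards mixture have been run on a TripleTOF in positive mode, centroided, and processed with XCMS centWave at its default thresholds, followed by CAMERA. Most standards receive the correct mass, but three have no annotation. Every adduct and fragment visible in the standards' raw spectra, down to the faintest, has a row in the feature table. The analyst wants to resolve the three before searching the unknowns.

Look up the CAMERA group of each ion belonging to the three standards, and leave peak picking as it is. On centroided TripleTOF data, missing masses can arise when `prefilter = c(3, 100)` removes companions that lack three scans at intensity 100 or more. In that case, ions visible in the raw spectra are absent from the feature table. Here even the faintest are present, so the prefilter did not cause these failures, and disabling it would not repair them. Continue with ordinary annotation checks.

1. Compare the `pcgroup` values of each protonated ion and its companions. CAMERA needs at least two related ions in the same group to calculate a mass.

2. If they are separated, annotate after `groupFWHM` alone and compare that with the result after `groupCorr`. Lower the correlation cutoff if that step divides known pairs. If they are already apart after `groupFWHM`, examine their retention times and the grouping window.

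3. If they share a group, check that the rule table covers the observed adducts and losses in positive mode. Add any confirmed ion type that is missing, and annotate again.

4. If a standard shows only [M+H]+ in the raw spectra, accept that CAMERA cannot infer its mass. Carry such features forward as tentative protonated ions. Both findMAIN and mzAdan accept lone ions, although they give you more candidates to verify.

5. Overlay the extracted ion chromatograms for each new assignment, because a neighboring compound can imitate an adduct or fragment. Examine unusual mass errors as well. For example, [M+Ca-H]+ lies only about 9 mDa below [M+K]+.

6. Recount the correct masses across all standards to make sure that your changes have not spoiled earlier assignments. Then apply the same annotation settings to the existing algal feature table and begin the database search.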